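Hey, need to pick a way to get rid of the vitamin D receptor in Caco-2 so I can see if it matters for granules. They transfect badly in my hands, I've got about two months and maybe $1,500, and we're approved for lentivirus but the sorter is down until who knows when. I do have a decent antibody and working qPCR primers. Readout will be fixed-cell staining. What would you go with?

I'd use lentiviral CRISPR and work with puromycin-selected pools, which avoids transfecting Caco-2, sorting and slow cloning. Put three guides against early shared coding exons of VDR, plus a non-targeting control, into lentiCRISPRv2. Plasmids, oligos and sequencing should fit your budget.

Spend two weeks cloning and packaging in HEK293T. Meanwhile, run a puromycin kill curve from 2 to 20 µg/mL, since Caco-2 can be quite resistant. Transduce freshly split cells with 8 µg/mL polybrene, start selection 48 hours later, and allow two weeks for editing and protein loss. That leaves about three weeks for experiments.

Choose the best two pools by western blot, because edited cells can retain normal mRNA levels. To confirm loss of function, give 100 nM calcitriol for 24 hours and check that CYP24A1 induction collapses. If your antibody works for staining, co-stain for VDR so you can exclude cells that escaped editing.

Lentiviral shRNA in pLKO.1 is better if knockout cells grow poorly, and makes a quick fallback that your qPCR primers can validate. Residual receptor makes a negative result less convincing, though. Also try it if knockouts show no effect but retain VDR mRNA. The androgen receptor seems to support granules through its transcript when its pathway is blocked, though that may not hold for VDR.

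Score granules with and without calcitriol, since ordinary medium may barely activate VDR, and match confluence carefully because Caco-2 differentiate as they crowd. Include mild stress and fix at 30, 60 and 75 minutes, since strong stress or late fixation can hide a delay. Trust an effect that both guides reproduce.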